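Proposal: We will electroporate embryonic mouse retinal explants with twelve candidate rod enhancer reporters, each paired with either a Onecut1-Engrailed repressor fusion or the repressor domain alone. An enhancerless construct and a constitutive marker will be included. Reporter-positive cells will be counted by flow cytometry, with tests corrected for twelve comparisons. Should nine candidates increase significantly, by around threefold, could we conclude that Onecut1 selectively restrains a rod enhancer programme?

Review: Twelve tests invite concern about chance positives, but the planned correction addresses that.

The difficulty lies in claiming selectivity from a panel drawn entirely from one class. A perturbation that pushes on gene expression broadly will make any chosen class look like its target. Statistics can establish that the members moved, but cannot say whether outsiders would have moved equally.

Here the class is rod enhancers, and no active outsider is being measured. Nine modest increases could therefore be written up as a rod programme when enhancers of other cell types would have done the same.

There is a concrete reason to suspect this. In chick retina, the same fusion can raise an unrelated enhancer roughly 2- to 4-fold above the repressor-only control, possibly through general activation or increased differentiation. An enhancerless construct can miss the rise altogether. Whether mouse explants behave likewise needs measuring, and the chick figure should not be borrowed as a threshold.

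I ask the authors to add at least one enhancer, preferably several, from an unrelated retinal cell type that Onecut1 does not specifically control. These need the same backbone, countable signal at harvest and both effector conditions. For every reporter, divide the mean percentage of positive electroporated cells with the fusion by that with the repressor alone. Claim specific upregulation only for significant candidates whose fold change clearly exceeds the references' in two independent experiments, and report those resembling the references as indistinguishable from background.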